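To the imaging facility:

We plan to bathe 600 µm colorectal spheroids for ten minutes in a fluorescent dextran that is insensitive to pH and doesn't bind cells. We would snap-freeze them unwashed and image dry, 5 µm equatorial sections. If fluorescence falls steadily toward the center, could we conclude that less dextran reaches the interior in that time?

Reply:

Loss of light with depth is the usual objection, but your thin sections expose center and edge equally.

You would be reading brightness as delivery, which can fail when a probe is selectively retained and has hours to accumulate. The acid-sensitive peptide pHLIP variant 3 does this in large, minimally necrotic spheroids. After 24 hours at 2 µM, a moderate rim gives way to a trough at 50-100 µm and a much brighter core, probably because inserted peptide stays behind.

Your measurement is a standard tracer experiment. A non-binding molecule, frozen in place after a brief exposure, shows how much has arrived at each depth, and acidity won't alter its brightness. So yes, a falling profile would mean that less dextran had reached the interior by ten minutes. Subtract background, plot intensity against depth, and report it that way.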